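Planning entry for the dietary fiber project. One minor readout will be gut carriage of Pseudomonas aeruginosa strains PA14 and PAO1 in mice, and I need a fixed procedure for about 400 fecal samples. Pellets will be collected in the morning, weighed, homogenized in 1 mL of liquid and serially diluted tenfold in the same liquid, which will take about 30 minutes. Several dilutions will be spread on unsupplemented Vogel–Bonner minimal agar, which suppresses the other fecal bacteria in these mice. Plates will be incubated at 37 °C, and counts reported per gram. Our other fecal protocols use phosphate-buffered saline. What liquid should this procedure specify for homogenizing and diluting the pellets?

What we need from the liquid is that it holds viable counts steady for half an hour and leaves the selection on the plate intact. P. aeruginosa tolerates phosphate-buffered saline well over that interval, and neither PA14 nor PAO1 should lose appreciable viability at room temperature. The fecal material will release some nutrients into the first tube, but 30 minutes allows little growth in cells coming out of a pellet.

Carryover onto the agar is worth a thought, because selection depends on a minimal medium with citrate as its carbon source. A broth diluent would bring in nutrients that could support background organisms, whereas buffered saline brings no carbon. The salt and phosphate in a plated volume of around 100 µL are trivial in a plate that is already rich in phosphate. Both strains are prototrophs, so they need no supplement from the diluent.

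We might also wonder about the lack of magnesium, since the Pseudomonas outer membrane depends on divalent cations. That becomes serious with a chelator such as EDTA, but brief exposure to plain buffered saline is mild, and the agar supplies magnesium. Clumping could lower counts, although homogenization and ordinary mixing between dilutions deal with that well enough for a carriage readout. Detergent would add foam and another variable without a demonstrated need.

Finally, the diets may change pellet composition and acidity. A buffered liquid helps keep the suspensions comparable, and using the one already in our other fecal protocols makes 400 samples easier to handle consistently.

We should specify sterile phosphate-buffered saline, pH 7.4, for both the 1 mL homogenization and all tenfold dilutions. I am confident it suits this procedure as planned.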